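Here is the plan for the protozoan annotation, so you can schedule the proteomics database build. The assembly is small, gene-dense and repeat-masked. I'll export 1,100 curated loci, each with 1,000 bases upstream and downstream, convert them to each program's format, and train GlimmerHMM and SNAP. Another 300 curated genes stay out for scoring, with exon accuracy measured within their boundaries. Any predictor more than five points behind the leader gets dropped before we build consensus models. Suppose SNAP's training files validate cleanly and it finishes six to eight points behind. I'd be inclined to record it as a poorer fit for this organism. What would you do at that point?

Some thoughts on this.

To call SNAP a poorer fit, I need its score to reflect the program working from a fair description of this genome. Eleven hundred curated loci should be ample for training. The 300 test genes are held out, and a gap of six to eight points is probably more than sampling noise. Scoring within their boundaries also avoids penalizing correct predictions of neighboring genes.

But those neighbors matter during training too. In a small, gene-dense genome, 1,000 bases on either side will often reach into another gene. If each exported record annotates only its central locus, that neighboring coding sequence is presented as noncoding. SNAP estimates its intergenic model from the sequence outside the annotated genes, so it could learn a background that resembles coding DNA. Real exons would then stand out less, lowering accuracy even inside the test boundaries.

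Clean validation would not reveal this, because it checks the structure of the supplied genes, not whether the flanks are truly intergenic. Nor does giving both programs the same loci ensure fairness, since they build and use their background models differently and need not suffer equally. Repeat masking leaves ordinary neighboring genes intact.

I think contaminated flanks are likely, though I am less sure they would explain the whole gap. At that point I would hold off on recording a poorer fit. I would trim each flank to stop before the nearest neighboring gene, using existing annotation, protein matches and long open reading frames to find it, then retrain both programs and score the same 300 genes. If SNAP comes within five points, it stays in the consensus. If it still trails by more than five, I would drop it as planned. I would schedule the proteomics database build after that one rerun.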